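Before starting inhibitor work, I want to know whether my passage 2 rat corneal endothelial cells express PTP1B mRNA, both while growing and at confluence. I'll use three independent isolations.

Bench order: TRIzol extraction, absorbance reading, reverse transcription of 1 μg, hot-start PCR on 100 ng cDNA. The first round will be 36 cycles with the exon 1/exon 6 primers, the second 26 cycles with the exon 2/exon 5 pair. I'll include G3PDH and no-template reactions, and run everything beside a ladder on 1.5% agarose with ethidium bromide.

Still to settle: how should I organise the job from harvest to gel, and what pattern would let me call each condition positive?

I first ask whether the controls experience what the samples do. After 62 nested cycles, a few stray amplicons could give a convincing band, and a blank made only for round two would miss contamination in round one. Carrying first-round blanks through the transfer closes that gap.

Samples also contain genomic DNA that water lacks. However, these primers span several introns, so the gene itself should not give the short, spliced product. A processed copy is a remote possibility that a no-RT reaction covers.

G3PDH is abundant and nested PCR reaches a plateau, so differences in input or efficiency would not cancel in a band ratio. That prevents comparing expression levels, but leaves a yes-or-no answer intact.

I would harvest growing and confluent dishes from each isolation directly into TRIzol, store them at −80 °C and extract all six together. After checking absorbance, I would reverse-transcribe 1 μg of each alongside no-RT partners. I would prepare both PCR mixes in a clean area, run round one, then transfer a small, fixed, diluted aliquot into round two elsewhere, including all negatives and a fresh blank. G3PDH needs only one round, and gels come last. I would call a condition positive when all three isolations give the predicted exon 2–5 band and G3PDH, with no matching PTP1B band in the negatives, and sequence one product to confirm identity. I expect both conditions to be positive, even if first-round bands are invisible.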